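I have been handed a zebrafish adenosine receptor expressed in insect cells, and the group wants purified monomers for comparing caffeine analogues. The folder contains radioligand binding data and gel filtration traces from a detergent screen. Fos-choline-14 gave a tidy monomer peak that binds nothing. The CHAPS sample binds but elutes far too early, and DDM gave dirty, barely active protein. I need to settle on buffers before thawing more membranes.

What catches my eye is that two detergents fail in opposite ways. Fos-choline-14 separates the receptors and CHAPS preserves their binding, so I should use them together.

The proportions matter most. My instinct is to load up on gentle CHAPS and wash the harsher detergent away, but a four- or fivefold CHAPS excess brings oligomers back. Fos-choline-14 will supply the micelles, which lets CHAPS sit well below its critical micelle concentration of about 0.5%.

I will extract with 0.25% Fos-choline-14 and 0.1% CHAPS (w/v), then use 0.1% of each for both the affinity column and gel filtration. Fos-choline-14 must stay at least level with CHAPS to the end of purification. Every buffer also gets 50 mM HEPES at pH 7.4, 500 mM NaCl, 1 µM ligand and cholesteryl hemisuccinate at a tenth of the detergent weight.

These amounts come from melatonin receptor MT1 alone, so I will measure binding in my monomer fractions and check particle size by negative staining. If tuning is needed, I will fix Fos-choline-14 and find the least CHAPS that preserves binding.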